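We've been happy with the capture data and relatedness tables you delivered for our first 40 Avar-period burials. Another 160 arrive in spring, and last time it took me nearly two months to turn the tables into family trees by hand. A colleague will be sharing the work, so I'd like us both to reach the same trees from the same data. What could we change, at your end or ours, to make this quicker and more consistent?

The biggest saving should come from automating the first draft. I would try repare, which reconstructs pedigrees from ancient DNA kinship calls, and test it against your 40 finished burials before spring.

At our end, we could supply tables grouped by family, with call confidence, sibling versus parent and child assignments, sex, haplogroups and IBD sharing for the better samples. We would check first-degree types against IBD segments and windowed mismatch rates, flagging any unresolved, since summary scores can make parent and child look like siblings even at good coverage. All 200 should be analysed together, since families will span batches.

At yours, prepare one sheet of ages at death and dating constraints, and agree written rules: confirmed first-degree links first, second-degree links as checks, and alternatives retained whenever several trees fit. Use the same software version, settings and random seed. Then both reconstruct one family independently and settle any differences before dividing the rest.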